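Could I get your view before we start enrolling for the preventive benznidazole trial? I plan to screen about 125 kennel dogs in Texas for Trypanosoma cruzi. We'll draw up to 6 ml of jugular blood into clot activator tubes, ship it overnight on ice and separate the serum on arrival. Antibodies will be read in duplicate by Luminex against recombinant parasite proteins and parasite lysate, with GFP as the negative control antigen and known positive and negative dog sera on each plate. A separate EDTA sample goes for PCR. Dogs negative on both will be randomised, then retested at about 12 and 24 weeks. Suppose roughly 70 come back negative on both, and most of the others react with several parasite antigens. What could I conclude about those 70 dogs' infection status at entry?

The thing to check is whether these dogs resemble the animals that make serology dependable. Antibody tests are largely built around established infections, where the response has had time to mature, and blood PCR needs parasites to be circulating in the small volume sampled. Naturally infected kennel dogs mostly meet the first condition. Chronic cases often have too few circulating parasites for PCR, but your antigen panel and lysate should catch nearly all of them.

Antibody loss in transit could in principle create false negatives, but it would have to remove most of the signal. IgG is stable for days in chilled blood, and modest haemolysis matters little in a washed bead assay. Your plate controls don't test shipping, but the many field samples reacting with several antigens would show that antibodies survived the same journey. I would dismiss this unless a shipment arrived hot or badly damaged.

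The real gap is very recent infection, since antibodies take roughly two to four weeks to appear. With about 44% of dogs positive, transmission is probably substantial. Assuming, roughly, 20 to 30% annual incidence, about one of your 70 would be in that window, or perhaps two or three in peak vector season. PCR shortens the window because parasitaemia often precedes seroconversion. Incidence would have to be many times higher for hidden infections to make up much of the cohort.

You could reasonably conclude that all or nearly all of the 70 were uninfected when sampled, and enrol them as planned, describing them as having no serological or PCR evidence of infection. Randomise within kennels soon after the draw and bank the baseline samples. An occasional positive at 12 weeks may have been incubating at entry, but randomisation should spread those few dogs between the arms.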